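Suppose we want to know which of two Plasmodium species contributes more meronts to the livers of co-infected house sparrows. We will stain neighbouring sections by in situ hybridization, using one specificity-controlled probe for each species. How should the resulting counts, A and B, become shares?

A meront is counted only if labelled, so the total is A + B + U, with U missed. Dividing by A + B ignores U. In co-infected blackbirds, specific probes can miss meronts, for unsettled reasons, so check each sparrow.

Average genus-probe counts on flanking sections to obtain G. If that probe finds essentially everything, U = G − A − B. The first species owns between none and all of U, so its share lies between A/G and 1 − B/G.

These bounds are a first remedy, unproven in tissue. Report them, with U/G unassigned, whenever the shortfall consistently exceeds genus-section scatter.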